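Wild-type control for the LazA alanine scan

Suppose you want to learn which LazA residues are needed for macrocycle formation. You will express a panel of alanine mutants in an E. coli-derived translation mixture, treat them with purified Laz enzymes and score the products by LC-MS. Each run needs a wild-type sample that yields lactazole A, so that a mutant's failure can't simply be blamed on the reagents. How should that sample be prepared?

1. Translate wild-type LazA alongside the mutants, using the same reagent lots. The control can only vouch for materials it shares with them.

2. Make up a solution of 50 mM Tris (pH 8.0), 10 mM MgCl2, 5 mM ATP and 1 mM DTT containing 10 µM Streptomyces tRNA-Glu and 1 µM Streptomyces glutamyl-tRNA synthetase. LazB depends on the last two components.

3. Include LazD and LazE at 1 µM each and LazB, LazC and LazF at 2 µM each before the solution meets any precursor. This step matters most. Acting together from the outset, the enzymes give authentic lactazole A with less than 1% wrongly dehydrated product.

4. Pipette 12.5 µL onto 2.5 µL of translation product and hold at 25 °C for about 16 hours. Do not pretreat with LazDEF to imitate related pathways. Following that pretreatment with LazBF mostly dehydrates all five free serines, including Ser4, and LazC then closes the ring to give Dha4-lactazole. Following it with LazBF and LazC together gives Ser10-lactazole, which lacks a dehydration. Your reference would be the wrong molecule either way.

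5. Plot the doubly charged ions at m/z 701.20, 692.20 and 710.20. These correspond to the native, Dha4 and Ser10 compounds, respectively. You need all three traces because ring formation alone does not show correct processing.

6. Compare the native peak with authentic lactazole A by retention time and MS/MS, since mass alone cannot exclude an isomer.

7. Follow up any puzzling mutant separately. Nobody can yet say whether variants respond to timing as the wild type does. Divide one batch among the simultaneous schedule and the two staged ones in step 4, keep dehydratase exposure equal, and use whichever gives the intended product most cleanly.

8. Accept the run when the control matches the standard and both flanking traces are negligible. Otherwise, repeat it with fresh, complete mix before scoring any mutant.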